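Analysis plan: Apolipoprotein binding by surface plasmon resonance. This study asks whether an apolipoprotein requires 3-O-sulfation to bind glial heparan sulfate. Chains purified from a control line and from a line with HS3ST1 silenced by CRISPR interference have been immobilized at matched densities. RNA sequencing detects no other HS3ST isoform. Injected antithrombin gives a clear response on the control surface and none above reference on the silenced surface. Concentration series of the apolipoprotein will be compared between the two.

The silenced surface will be classified as depleted of antithrombin-binding sites, with its total 3-O-sulfate content unknown until measured. Antithrombin is selective for certain motifs on a sensor chip just as it is on cells, and an absence of sequencing reads does not establish an absence of products. Most of the modification could remain. Because supporting evidence is limited, no residual fraction will be assumed.

Reserved aliquots of both preparations will receive carbon-13-labeled standards for several 3-O-sulfated motifs before digestion with heparin lyases I and II. After addition of labeled disaccharides and derivatization with 2-aminoacridone, LC-MS/MS will quantify disaccharides and the tetrasaccharides in which many 3-O-sulfates persist. Each amount will equal the native-to-standard peak area ratio times the amount of standard. We will compare individual species and totals, checking recovery and other sulfation positions.

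Equivalent binding will be interpreted as independence only from the structures shown to be lost. If binding falls partially, the remaining response will not be labeled independent of 3-O-sulfation. Retained structures and those outside the panel will be reported as untested.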